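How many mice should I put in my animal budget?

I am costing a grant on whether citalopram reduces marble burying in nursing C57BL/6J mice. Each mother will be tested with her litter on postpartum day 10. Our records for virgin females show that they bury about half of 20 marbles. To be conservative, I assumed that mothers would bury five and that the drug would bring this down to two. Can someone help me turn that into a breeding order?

Hold the order, because there will not be three marbles to lose. With pups present, these dams bury about one of 20, in home or novel cages. Both groups would sit near zero even if the drug worked.

Budget for testing dams alone. Equalize litters to six, and during testing keep the pups warm in another room, out of earshot. Give each dam 30 minutes on 5 cm of sawdust, add 20 marbles, and count those at least two-thirds covered after 20 minutes.

The evidence comes from one laboratory, so fund a pilot of untreated dams with and without pups. The gap between their means approximates the largest reduction available. Choose an expected difference within that gap, then use 16 × (SD / difference)² dams per group for 80% power. If the difference equals the SD, that means 16 per group, plus extra matings to cover failed pregnancies.

Do not take the dose or effect size from virgins either. Repeated low-dose citalopram can nearly abolish burying in separated dams while leaving virgins unaffected.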